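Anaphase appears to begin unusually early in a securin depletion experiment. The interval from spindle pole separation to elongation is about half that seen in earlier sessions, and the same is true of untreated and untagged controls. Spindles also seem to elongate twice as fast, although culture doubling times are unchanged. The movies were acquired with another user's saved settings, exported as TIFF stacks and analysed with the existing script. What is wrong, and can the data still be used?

The time calibration is almost certainly wrong, and the data are probably recoverable. The borrowed settings most likely took frames about twice as far apart as your script assumes. If images were taken every 60 seconds but analysed as 30, durations would halve and speeds would double in every strain, with no change in doubling time.

Open an original microscope file in the acquisition software or Fiji with Bio-Formats, and compare its timestamps and frame count with the TIFF stack and script. TIFF export often loses timing metadata.

- If the real interval differs from the script's value, enter the correct one and rerun. Use recorded timestamps, since z-stacks and multiple positions can overrun the requested interval.
- If the interval matches but only half the frames were analysed, the export or import skipped time points or misread them as channels or slices. Re-export with the correct dimensions.
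- If the originals are gone, recover the interval from the saved settings or acquisition log, or divide the known run length by the number of frames minus one.

Rerun the analysis rather than just doubling the times, because smoothing and onset thresholds may be defined in frames. Check pixel size and z spacing too. A different objective or binning would distort lengths and speeds, although it would not readily explain the halved interval.

Once the corrected controls agree with earlier sessions, compare depleted cells with controls from the same session. Only a difference that remains there supports early anaphase. Coarser sampling may hide a shift of a minute or so and blur the fast phase of elongation, so repeat with your usual interval if either matters.

If you cannot establish the interval independently, report timing relative to those controls and repeat for absolute values, rather than choosing a factor that makes the numbers fit. For future runs, have the script read timestamps and stop when they are missing.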